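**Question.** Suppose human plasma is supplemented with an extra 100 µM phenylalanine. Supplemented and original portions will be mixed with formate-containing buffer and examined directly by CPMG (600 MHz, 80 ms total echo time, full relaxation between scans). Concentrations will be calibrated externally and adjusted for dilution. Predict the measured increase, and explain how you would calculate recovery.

**Model answer.** The analyte shares its tube with macromolecules that the pulse sequence is meant to erase. Any compound shuttling on and off such partners is partly erased with them, whether it is native or added.

Phenylalanine binds plasma protein, so the apparent increase will fall short, by up to about a third. This could be misread as a pipetting error, although all the phenylalanine is present.

Recovery should be calculated from estimated totals, using the broadening that accompanies the loss. In each portion, fit one resolved phenylalanine line's width at half height. Subtract the width in a matched protein-free standard, then subtract formate's sample-minus-standard difference to cancel shimming. Multiply each visible concentration by the empirical factor for these settings, about 1 + 0.567 × the residual width in Hz, and take the difference. With 0.60 Hz in both portions, an apparent increase of 75 µM would become about 100 µM.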